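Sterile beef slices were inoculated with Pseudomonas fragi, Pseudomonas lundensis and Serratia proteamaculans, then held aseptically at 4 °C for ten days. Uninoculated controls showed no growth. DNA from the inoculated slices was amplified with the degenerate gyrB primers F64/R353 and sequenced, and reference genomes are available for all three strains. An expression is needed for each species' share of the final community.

A hasty adjustment for reads lost to the paralogue parE would correct a loss that never occurred. That loss arises in Firmicutes, where these primers amplify both genes, parE often dominates, and the two counts must be summed.

All three organisms here are Proteobacteria, which yield only gyrB with these primers. Species i therefore contributes G_i gyrB reads and zero parE reads, so its total is simply G_i, and its share is G_i / Σ_j G_j. Assign reads to the three gyrB references and calculate ordinary proportions, treating them as semiquantitative.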